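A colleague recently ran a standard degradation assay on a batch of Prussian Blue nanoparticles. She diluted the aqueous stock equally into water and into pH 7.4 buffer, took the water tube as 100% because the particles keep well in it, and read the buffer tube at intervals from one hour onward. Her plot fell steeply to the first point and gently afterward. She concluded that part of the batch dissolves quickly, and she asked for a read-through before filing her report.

These data cannot support that conclusion, because the steep segment joins readings made in different media. On reaching pH 7.4, Prussian Blue absorbs at a somewhat shorter wavelength and about 20% less strongly. The change takes seconds and is undone by acid, probably because it reflects deprotonation of water bound to surface iron. Decomposition proceeds over hours. Her calculation lumps the two together and understates survival at every point.

She should rerun the assay, blanking with buffer at the assay temperature and reading each replicate within a minute of mixing it into that buffer. That reading defines 100%. With the pH steady and the wavelength fixed, ideally at the peak in buffer, percent remaining is 100 × A(buffer, t) / A(buffer, 0). The water tube becomes a separate stability control.

Rescaling the old curve by 20% would be unreliable, as the step may vary among formulations. If she still suspects rapid dissolution, she can return a fresh aliquot to the stock's pH, correct for dilution, and see whether the original spectrum recovers.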